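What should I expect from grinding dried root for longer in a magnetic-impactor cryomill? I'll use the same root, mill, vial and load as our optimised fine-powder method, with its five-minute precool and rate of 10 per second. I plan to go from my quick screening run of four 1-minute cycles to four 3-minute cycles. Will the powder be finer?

Best answer. Asking a process for more can backfire, much as two strong DNA nicks can expand a yeast gene array less than a strong and a weak one. In these mills, the main trap is an excessive impactor rate, though overlong grinding may also coarsen the powder. At 15 per second, root can end up double the size obtained at 10, and extra minutes don't help.

You, though, are keeping the rate already optimised for that root and load. At such a rate, one-minute cycles leave the job unfinished, and size keeps falling until roughly three or four minutes. Expect finer powder, perhaps around half the diameter. Stay at 10 and run your four 3-minute cycles as planned.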